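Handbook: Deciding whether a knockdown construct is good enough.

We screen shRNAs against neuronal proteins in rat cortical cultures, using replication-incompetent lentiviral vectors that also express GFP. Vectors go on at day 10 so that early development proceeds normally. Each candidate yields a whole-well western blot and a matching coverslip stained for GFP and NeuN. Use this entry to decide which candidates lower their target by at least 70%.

The customary approach is to add vector alone and judge the blot, but this confuses weak silencing with incomplete delivery. For a neuron-specific protein, the overall reduction is roughly the fraction transduced multiplied by the reduction per transduced cell. Even a perfect hairpin fails our threshold if it reaches only 60% of neurons. By day 10, a hyaluronan-rich matrix appears to keep vector from some cells, so digest it during delivery.

1. **Confirm that digestion is acceptable.** It is unsuitable for projects that rely on intact perineuronal nets, which are built on hyaluronan.
2. **Pilot 0, 10 and 30 U/mL hyaluronidase.** The top dose usually gives the widest coverage without added death, whereas 100 U/mL risks damage. Evidence is sparse and the gain declines with age, so revalidate beyond day 12.
3. **Prepare a threefold stock that day.** For 30 U/mL, dissolve bovine testicular enzyme at 90 U/mL in complete medium. Lots differ, so calculate mg = required units ÷ activity in U/mg.
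4. **Reduce each well to 1,000 µL minus the vector volume.** Retaining conditioned medium supports the neurons.
5. **Add 500 µL of warm stock, then vector, and rock.** The enzyme acts alongside the vector, making pretreatment and washing unnecessary.
6. **Wait at least 48 hours before feeding.** Earlier changes remove both reagents. Afterwards, replace a third of the medium twice a week.
7. **Stain spare wells with propidium iodide and Hoechst three and seven days later.** Neuronal loss can mimic knockdown.
8. **Dose control hairpins identically.** Hyaluronan affects neurites and synapses. If enzyme alone shifts the target protein, use less or none.
9. **After seven days, read the blot beside the GFP-positive share of NeuN-positive cells.** Dividing the overall reduction by that share roughly estimates silencing per transduced neuron, so a good construct is not rejected for poor delivery.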